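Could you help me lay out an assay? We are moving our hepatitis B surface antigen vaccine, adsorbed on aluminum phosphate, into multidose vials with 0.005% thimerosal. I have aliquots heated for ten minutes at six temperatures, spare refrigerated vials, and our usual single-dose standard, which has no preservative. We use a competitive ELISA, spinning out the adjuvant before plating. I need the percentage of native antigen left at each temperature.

Make those spare multidose vials your reference, provided they are from the same batch and stayed at 4 °C. Spinning leaves thimerosal in the liquid you plate, where it can depress the top signal and alter the slope, possibly by harming the antibody or coating. Your single-dose standard could make that weaker signal look like extra antigen.

First, compare unheated multidose and single-dose curves with all parameters free. Unless they coincide, share nothing between their fits.

Next, put the multidose reference beside the heated aliquots, using identical dilutions. Fit its optical density to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), with x as nominal concentration. Carry its top, bottom and slope into each heated fit, estimating only EC50. Your percentage is 100 × reference EC50/heated EC50.

Matching conceals any immediate damage from thimerosal, so also heat single-dose material and read it against its own control.

This approach needs verifying for your antigen. Look for matching sample and reference shapes, 80–120% recovery of known dilutions, and relative standard deviations no higher than 20%.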